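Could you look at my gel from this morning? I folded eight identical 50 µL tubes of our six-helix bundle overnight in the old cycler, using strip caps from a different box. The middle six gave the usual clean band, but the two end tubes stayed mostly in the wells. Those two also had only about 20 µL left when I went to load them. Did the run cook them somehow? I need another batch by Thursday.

The two end tubes almost certainly lost water through a poor seal. Going from 50 to 20 µL concentrates everything 2.5-fold, so 12.5 mM magnesium, for example, becomes about 31 mM, with the DNA equally concentrated. That can readily produce aggregates that stay in the wells. I only have your description of the gel, but six clean lanes say your mix and program are fine.

The likeliest culprit is the caps, since mismatched strips can seem closed while lifting at the ends. The old lid may also press or heat unevenly. If the missing liquid is sitting under the caps and returns with a quick spin, suspect lid heating. If it has gone altogether, it leaked.

For the next batch, keep the recipe and use matching tubes and caps, or individual tubes with attached lids. Press each one shut, place them in the middle of the block, and put empty capped tubes of the same height at the corners so the lid sits level. Check that the heated lid is on, at around 100 to 105 °C, and stays on throughout the ramp. Fold tonight if you can, with a couple of spare tubes, so there is time for a repeat before Thursday.

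To check the seal first, weigh a few capped tubes containing 50 µL of water, run them for an hour at your top temperature, and weigh them again. Each milligram lost is a microlitre. If they still leak, borrow another cycler or cover each reaction with about 20 µL of mineral oil, then pipette from beneath it.

Discard the two end tubes, since adding water alone is unlikely to undo the aggregation. The middle six are fine to pool if their volumes were close to 50 µL, and they will keep in the fridge, so you may already have much of what you need.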